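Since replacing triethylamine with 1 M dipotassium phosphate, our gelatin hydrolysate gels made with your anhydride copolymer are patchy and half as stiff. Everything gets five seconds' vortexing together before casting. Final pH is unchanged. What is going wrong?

The likeliest cause is that the concentrated phosphate forms a temporary precipitate with the peptides, probably by salting out. Five seconds is too short to redissolve it, so cross-linking locks in the patches. This need not change the final pH.

Premix the phosphate with the gelatin hydrolysate, using any spare water in the recipe to dilute it. Mix thoroughly for at least 30 seconds, until completely clear, then add the copolymer last, vortex for five seconds and cast promptly. Keep the final concentrations the same, and expect slower setting with phosphate. Simply vortexing everything for longer risks breaking up the network as it forms.

A less likely possibility is a temporary pH dip. Phosphate is a much weaker base than triethylamine, so acid released during cross-linking may leave fewer amines reactive early on, even if the endpoint matches.

To distinguish them, watch as you add phosphate to the hydrolysate, alongside a control with water. A white cloud that clears, followed by an even gel, points to precipitation. Don't cut the phosphate because of that initial cloudiness, since it keeps the amines reactive. Try less only if the premix won't clear, checking that the pH holds. If a clear premix still gives weak gels, follow the pH during the first minute of a batch, and if it dips, adjust the premix to about pH 8.5 beforehand.

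Cast a triethylamine control from the same copolymer. Premixed phosphate gels should be about as stiff, while a soft control would suggest moisture-damaged stock. If phosphate still fails, return to triethylamine or try N-methylmorpholine, washing the gels well afterwards.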